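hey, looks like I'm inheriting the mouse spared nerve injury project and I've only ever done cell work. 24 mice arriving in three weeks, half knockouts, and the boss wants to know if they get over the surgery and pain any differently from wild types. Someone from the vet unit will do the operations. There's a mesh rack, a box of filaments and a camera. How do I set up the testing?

Use up-down von Frey, blind to genotype, with two baselines, then days 3, 7 and 14, and weekly to six weeks. Get someone to train you on spare mice now.

Give arrivals a week to settle, then habituate them on three days in individual enclosures on the mesh, allowing 45 minutes before every test. Starting at 0.4 g, press the hind paw's outer edge, since the middle is denervated. Go lighter after a brisk withdrawal and heavier otherwise, continuing four touches beyond the first response change. Test both paws.

For surgical recovery, record weight, wounds and nesting beforehand and daily for a week, and film movement. Keep analgesia identical.

I'd injure all 24, adding shams later if genotypes differ. Expect wild types to stay hypersensitive for months.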